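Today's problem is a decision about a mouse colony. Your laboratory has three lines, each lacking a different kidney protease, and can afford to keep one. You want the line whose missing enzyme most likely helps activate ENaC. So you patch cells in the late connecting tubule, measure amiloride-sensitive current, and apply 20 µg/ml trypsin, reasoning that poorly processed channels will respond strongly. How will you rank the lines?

You might compare final currents, but those partly reflect how long you waited. Trypsin's effect generally crests within three to five minutes and then falls, while this segment's current creeps upward unprompted. You could end up keeping the line that drifts most.

So let the clock decide. Keep washing amiloride out and back in. Divide the amiloride-sensitive current three minutes after trypsin arrives by that one minute before it arrives. Then subtract the average of that ratio in mock-treated cells from the same line and segment. Rank those differences against wild type, corrected likewise.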